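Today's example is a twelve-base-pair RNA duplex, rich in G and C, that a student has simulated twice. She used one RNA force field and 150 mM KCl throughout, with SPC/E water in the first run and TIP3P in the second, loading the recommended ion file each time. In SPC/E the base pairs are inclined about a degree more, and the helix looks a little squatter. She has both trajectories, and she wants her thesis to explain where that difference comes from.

The usual approach is to count minor-groove water bridges, correlate them with inclination and credit hydration. Its flaw is that she changed two things. Each water model came with its own potassium. In a common parameter family, the SPC/E version has a radius parameter of 1.59 Å and a well depth of 0.43 kcal/mol, against 1.71 Å and 0.19 kcal/mol for TIP3P. The SPC/E version binds more in the major groove and at phosphates, plausibly screening backbone repulsion so that the helix compacts. Equal salt concentration does not mean equal binding, and no correlation with bridges can separate these causes.

So she must swap the ions. First, she simulates both waters with both ion sets, treating the mismatched pairs purely as controls. She keeps box size and ion numbers the same, since both affect binding. About a microsecond per run is a sensible start, with replicates to measure the noise.

Second, she averages inclination over the central eight pairs, dropping two at each end. End-to-end distance is a poor substitute because the ends fray.

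Third, she does the arithmetic. Call SPC/E A and TIP3P B, and write I(water, ions). The average ion effect is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Subtracting that from I(A,A) − I(B,B) leaves the water effect. If the two swaps disagree beyond noise, she reports a water–ion interaction.

Finally, she counts potassium by distance to the nearest RNA atom, cutting at the distribution's minima, near 3.5 and 6.3 Å. Do binding and inclination both follow the ion set?

Expect ions to account for half or more of the gap, with some contribution from water. The evidence for that is thin, so until her swaps finish, she should write only that ion parameters are the likely main cause. None of this tells her which setup is more realistic.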